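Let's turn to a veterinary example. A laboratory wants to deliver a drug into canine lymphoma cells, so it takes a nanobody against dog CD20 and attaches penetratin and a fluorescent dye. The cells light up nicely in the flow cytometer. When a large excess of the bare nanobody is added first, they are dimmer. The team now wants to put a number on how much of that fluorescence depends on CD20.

Binding can be blockable without involving the receptor. Bare nanobody can displace some penetratin conjugate even from cells lacking the target, so that dimming may overstate CD20 binding. You can't even call it a minimum.

So stain matched CD20-knockout cells too, with and without competitor. On a linear scale, work out how much fluorescence each line loses, and subtract the knockout's loss from the positive cells' loss. That's your estimate.

The evidence is thin and the correction unvalidated, so let your own knockout guide you. If it doesn't dim, ordinary subtraction is enough.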